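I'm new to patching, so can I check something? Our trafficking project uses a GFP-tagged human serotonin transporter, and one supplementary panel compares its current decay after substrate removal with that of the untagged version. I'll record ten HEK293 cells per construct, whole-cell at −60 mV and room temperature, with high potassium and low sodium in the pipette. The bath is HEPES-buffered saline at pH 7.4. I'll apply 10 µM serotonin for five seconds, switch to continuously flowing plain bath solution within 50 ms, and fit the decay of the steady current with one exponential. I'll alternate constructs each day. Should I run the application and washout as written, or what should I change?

Your decay will reflect the transporter provided that serotonin disappears faster than the current relaxes. At room temperature, this transporter's current generally takes hundreds of milliseconds or so to subside, so exchange within 50 ms is adequate for comparing constructs. Although 10 µM is well above the half-maximal concentration, continuous flow keeps clearing what remains near the cell.

A substrate can also soak into a cell and leak back out, prolonging the current after washout. That is a real concern with lipophilic amphetamines, but serotonin is polar and almost entirely charged at pH 7.4, so five seconds should create little passive reservoir. Some enters through the transporter, but low internal sodium discourages reverse transport, while high potassium supports the normal return step that sustains your steady current. Serotonin can activate receptors too, but HEK293 cells ordinarily lack appreciable serotonin-gated current.

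The other ingredients give little reason for concern. Pipette potassium could carry current through native voltage-gated channels, but these are mostly closed at a constant −60 mV. Any influence of HEPES is present before, during and after application for both constructs. GFP might change surface expression, but that mainly changes amplitude rather than the time constant, and if it changes cycling, that is what your panel is meant to detect.

One exponential is a reasonable description because you are following relaxation from a steady state, well after the initial peak. Alternating constructs spreads variation in room temperature and cell condition across both groups, and ten cells each is sensible for revealing a substantial difference in a supplementary comparison.

Run the application and washout as written: five seconds of 10 µM serotonin, a switch to flowing bath solution within 50 ms, and a single-exponential fit. I am confident this is a fair comparison of the tagged and untagged transporters.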